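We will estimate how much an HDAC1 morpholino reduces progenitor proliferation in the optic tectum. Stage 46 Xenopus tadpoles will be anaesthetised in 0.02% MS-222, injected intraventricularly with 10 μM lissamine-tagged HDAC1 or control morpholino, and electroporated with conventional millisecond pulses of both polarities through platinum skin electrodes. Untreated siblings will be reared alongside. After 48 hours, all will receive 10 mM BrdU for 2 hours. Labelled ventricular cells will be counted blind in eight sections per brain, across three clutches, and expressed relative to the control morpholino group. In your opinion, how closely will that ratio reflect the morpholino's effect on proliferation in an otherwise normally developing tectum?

The ratio should closely reflect the effect of the morpholino, as delivered, on proliferation in a normally developing tectum.

Electric pulses could in principle injure progenitors or provoke compensatory division. However, the control morpholino group receives the same anaesthesia, injection and pulses, so any general effect on cell division appears in both terms of the ratio and largely cancels. To mislead, the procedure would have to leave the tissue so altered that its dependence on HDAC1 changed. That is unlikely with conventional millisecond pulses, which tadpole brains tolerate well, and with 48 hours for recovery before labelling. The untreated siblings also show directly whether control morpholino animals have normal BrdU counts, and the two should be similar.

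Blind counting and three clutches make the comparison sound. Combine the eight sections into one value per tadpole, account for clutch, and report the ratio with its confidence interval. A ratio of 0.6, for example, would mean that the HDAC1 morpholino reduced the number of ventricular progenitors in S phase by about 40%.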